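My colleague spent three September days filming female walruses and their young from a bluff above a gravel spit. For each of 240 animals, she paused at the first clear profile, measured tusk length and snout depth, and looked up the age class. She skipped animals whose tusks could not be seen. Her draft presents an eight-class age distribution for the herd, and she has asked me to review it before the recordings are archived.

Each of these measurements comes from a moving head projected onto a flat picture. The tusk's length is multiplied by the cosine of its angle out of that picture, and modest angles easily pass for clean profiles. The draft's ages therefore probably skew young. Better views might change around a third of fine assignments but only about one in twenty broad ones. Those expectations rest on little evidence and should not be used as corrections.

My main request is that she reopen the recordings. For every animal, she should search about 40 seconds either side of the selection frame and measure where the tusk is closest to perpendicular to the sight line. Profiles that already look clear need this too.

She should also confirm that animals were drawn randomly across the entire spit, because dependent young gather near the water, particularly after the first day.

For tusk length over snout depth, the classes begin at 0.09 for age 2, 0.36 for 3, 0.66 for 4–5, 1.05 for 6–9, 1.59 for 10–15 and 2.13 for older females. Calves and yearlings are identified by body size. The skipped animals should be restored and judged visually as 0–2, 3–5 or 6+ wherever possible, since omitting them disproportionately loses the youngest.

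Her existing scores provide a useful check. On a subsample, she can subtract the original class number from the best-frame class number. For each original class, she should give the share that moved and the mean signed difference with a bootstrap interval, then combine classes that prove unstable.

If rescoring is impossible, the paper should lead with the three broad groups and acknowledge a probable excess of 3–5-year-olds relative to adults. In either case, it should note that natural overlap in tusk size between ages remains.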